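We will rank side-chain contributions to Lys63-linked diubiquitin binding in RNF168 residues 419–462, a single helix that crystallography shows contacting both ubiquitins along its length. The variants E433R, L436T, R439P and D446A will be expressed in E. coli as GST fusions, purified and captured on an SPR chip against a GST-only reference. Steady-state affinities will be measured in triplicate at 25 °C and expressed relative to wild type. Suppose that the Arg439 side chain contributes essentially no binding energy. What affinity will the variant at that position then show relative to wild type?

A change in affinity measures a side chain's contribution only if the substitution leaves the backbone able to adopt its bound shape. Could these variants disturb the fold? An isolated helix has no core to disrupt, and arginine, threonine and alanine can all sit within one, although threonine carries a modest penalty. Proline is different. It lacks the amide hydrogen needed for helical hydrogen bonding, and its ring crowds the preceding turn. It would be tolerated in the first turn, but residue 439 lies near the middle of this fragment.

Proline there should cost roughly 3 kcal/mol in helix formation, and any kink would also misalign the surfaces that must contact both ubiquitins together. At 25 °C, each 1.4 kcal/mol paid on binding weakens affinity about tenfold. Neither the GST reference nor triplicate measurements can separate this penalty from a lost contact, so we would wrongly rank Arg439 as important.

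We will therefore use R439A to rank this position, expecting near wild-type affinity if the side chain is dispensable. R439P will serve only as a helix-disruption control, with helicity compared by circular dichroism on the fragments after removing GST.

Even with no binding energy coming from the Arg439 side chain, R439P should bind much more weakly than wild type, as a rough estimate by tenfold to a hundredfold or more, and possibly too weakly to give a measurable steady-state affinity.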